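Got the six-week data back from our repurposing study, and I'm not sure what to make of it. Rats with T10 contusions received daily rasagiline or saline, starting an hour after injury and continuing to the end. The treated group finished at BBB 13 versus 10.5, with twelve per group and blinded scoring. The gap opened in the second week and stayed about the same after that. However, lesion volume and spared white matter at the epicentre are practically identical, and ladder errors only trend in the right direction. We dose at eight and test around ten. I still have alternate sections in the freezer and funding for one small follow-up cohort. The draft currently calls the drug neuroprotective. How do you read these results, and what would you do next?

You have a promising locomotor benefit, but no evidence yet of neuroprotection, so I'd change the draft to "improved open-field locomotor scores". I see three explanations, likeliest first.

1. The drug is improving performance while it is on board. Rasagiline inhibits MAO-B irreversibly, and repeated higher doses also inhibit MAO-A, so altered monoamine levels could facilitate stepping. Every test was on treatment, and a steady gap with matching lesions fits this well.

2. It produced a lasting change that epicentre measurements miss, such as sparing or sprouting of descending fibres.

3. The effect is overestimated by chance or unequal injuries. Check impact records, first-day scores and individual trajectories, since small changes in stepping and coordination move BBB several points in this range.

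The ladder trend doesn't distinguish these, so I'd proceed as follows.

1. Use the frozen sections first. Working blind, measure white matter and neuronal survival along the whole lesion, and serotonergic and TH-positive fibres below it, in lumbar cord if you have it. MAO inhibition can itself brighten serotonin staining, so add the serotonin transporter as a fibre marker.

2. Spend the cohort on a washout. Repeat the two groups at about twelve each, treat for six weeks, then stop and test weekly for three to four more. Merely testing before the morning dose won't settle it, because recovery requires new enzyme, which takes weeks. Confirm recovered MAO activity in brain tissue at the end.

3. After the six-week test, or preferably after the washout comparison is complete, give the saline rats a week of rasagiline and retest. Rapid improvement in an established injury would support a symptomatic effect, though you should keep some untreated as controls for this and the enzyme assay.

If the gap closes on washout, report a symptomatic benefit, which is still useful. If it persists, you can claim durable recovery, reserving "neuroprotective" for demonstrated preservation of cells or axons.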